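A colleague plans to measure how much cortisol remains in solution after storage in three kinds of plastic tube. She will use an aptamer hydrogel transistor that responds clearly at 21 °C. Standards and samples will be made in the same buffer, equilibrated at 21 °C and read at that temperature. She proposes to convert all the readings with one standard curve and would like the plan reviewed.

The plan is sound. Sensors of this kind can mislead when they are calibrated at one temperature and used at another, because the cortisol response can vanish or change direction while the baseline looks normal. Here, every standard and sample is read at 21 °C, where the device responds clearly, so the curve is never carried to another temperature. Testing it warmer or cooler would add nothing to the comparison of tubes. She should run her blanks and replicate standards, fit the single curve, and use it for all three sets of samples.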